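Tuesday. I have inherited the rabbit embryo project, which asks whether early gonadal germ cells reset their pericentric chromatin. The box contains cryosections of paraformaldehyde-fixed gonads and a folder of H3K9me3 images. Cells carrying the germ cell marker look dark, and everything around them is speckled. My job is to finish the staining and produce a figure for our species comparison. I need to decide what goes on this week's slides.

I will post-fix the washed sections for 30 minutes at 37 °C, using 4% paraformaldehyde, before blocking. In E11.5 mice, this preserves germ cell H3K9me3 that routine fixation makes seem absent, even beside perfectly stained soma. Our speckled neighbours therefore cannot vouch for the dark cells, and I won't count on antigen retrieval. I don't know whether rabbit behaves likewise, so an adjacent slide gets ten minutes at room temperature for comparison. I also need fresh gonads for nuclear spreads. The figure says "lost" only if spreads and post-fixed sections agree.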